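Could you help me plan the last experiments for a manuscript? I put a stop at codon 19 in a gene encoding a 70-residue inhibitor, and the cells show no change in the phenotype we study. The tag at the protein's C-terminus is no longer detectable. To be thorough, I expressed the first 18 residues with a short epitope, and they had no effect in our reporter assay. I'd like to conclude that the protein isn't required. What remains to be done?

Data like yours can arise in two ways. The protein may really be unnecessary, or the first 18 residues may do its job in your mutant while the epitope disables them in your assay. Either way, the band vanishes because translation never reaches the tag. Evidence for the second route is slim, but your controls cannot exclude it.

Your priority is to compare the unfused stop allele with one that produces nothing. Check for internal in-frame starts, then use a stop at codon 2 and remove any starts that could bypass it. Assay both alleles beside wild type and empty vector, keeping the transcripts closely matched.

After normalization, divide the null-minus-mutant difference by the null-minus-wild-type difference. An answer near zero supports lost inhibition, while one or thereabouts means your mutant still functions. Believe the epitope construct only if it agrees with its untagged equivalent.

Then examine the null's phenotype. If it is normal, your conclusion holds for those conditions. If it is defective, test rescue with the untagged 18 residues. Until then, claim only that truncation caused no detectable defect.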